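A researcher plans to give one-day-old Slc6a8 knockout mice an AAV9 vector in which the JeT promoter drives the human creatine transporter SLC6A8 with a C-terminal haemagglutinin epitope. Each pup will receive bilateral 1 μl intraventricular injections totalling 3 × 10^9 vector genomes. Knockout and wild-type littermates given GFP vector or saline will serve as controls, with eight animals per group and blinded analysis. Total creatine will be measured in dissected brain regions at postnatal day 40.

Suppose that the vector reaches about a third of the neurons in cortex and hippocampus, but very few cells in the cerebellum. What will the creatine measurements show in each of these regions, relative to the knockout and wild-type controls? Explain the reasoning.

Let's follow a cortical neuron that takes up the vector on day one. It barely divides again, so it keeps the episome, and over the next week or two JeT drives modest transporter production. That protein must fold and reach the surface, so we should ask whether the HA tag gets in the way. The tag is only nine residues on the cytoplasmic tail, away from the transport pathway, and transporters of this family generally tolerate small terminal tags. It would have to remove most activity to erase weeks of accumulation, which is unlikely.

Next, does our neuron have anything to import? The blood–brain barrier remains largely uncorrected, so supply from blood is still poor. However, the brain makes some creatine itself, and knockouts retain a residual pool. A corrected neuron can capture extracellular creatine using its sodium and chloride gradients and recover what leaks out, while losing only roughly 2% a day to creatinine. Supply may limit the gain, but it should not prevent one. Its untransduced neighbours and most glia remain deficient.

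At dissection, our neuron loses oxygen and spends its phosphocreatine within seconds to minutes. That simply turns it into creatine, so the total is preserved. Homogenising then averages the corrected cells with the uncorrected majority.

We therefore expect cortex and hippocampus to show a partial rescue, with total creatine above both GFP and saline knockouts but still well below wild type. We shouldn't expect exactly a third of the gap to close, because neurons are only part of the tissue and uptake depends on expression and supply. The cerebellum should stay at or near knockout levels, since very few cells there have the transporter and creatine held in forebrain neurons will not restock it. GFP and saline groups should match within each genotype.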